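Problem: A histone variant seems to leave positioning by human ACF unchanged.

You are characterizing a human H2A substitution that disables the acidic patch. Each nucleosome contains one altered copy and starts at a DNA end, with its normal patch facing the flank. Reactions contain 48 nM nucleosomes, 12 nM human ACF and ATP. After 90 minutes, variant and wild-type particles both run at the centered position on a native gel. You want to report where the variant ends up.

Likely cause: The reaction is unfinished. ACF drives the octamer toward its intact patch, through the center and on toward the far end, so the band should rise and then fall. Because ACF binds as a dimer, at most 12/(2 × 48), or one eighth, of your nucleosomes carry a pair at once. Sliding should also slow as the DNA ahead shortens. The fall can therefore take overnight to days even when centering is quick.

Remedy: The first two steps matter most.

1. Extend sampling. Take aliquots at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours.
2. Set up a parallel reaction with excess ACF, such as 120 nM, and add 15- and 30-second points. It shows the likely destination sooner. If the concentrations disagree, first suspect that the slower reaction is incomplete.
3. Include symmetric wild-type nucleosomes, which should center. Keep a no-ATP sample for the full duration to detect spontaneous sliding or disassembly.
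4. Measure centered, end-positioned and free DNA bands as fractions of each lane. ATP-dependent free DNA or hexasomes may be real products, since sliding off an end appears to destabilize the particle.
5. Accept an endpoint only when late samples several-fold apart, such as 17 and 90 hours, agree and resemble the excess-enzyme result. If movement stalls, give one aliquot fresh ATP and another fresh enzyme to test for exhaustion. If bands are still shifting, report only the direction.
6. Map the product by histone-DNA cross-linking. Mobility cannot distinguish the two ends, and an octamer may travel a few tens of base pairs beyond one.

The multi-day timing has only qualitative support and applies to Drosophila ACF. Human ACF, more active preparations or warmer reactions may be faster, so shorten the schedule once your own pilot justifies it.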